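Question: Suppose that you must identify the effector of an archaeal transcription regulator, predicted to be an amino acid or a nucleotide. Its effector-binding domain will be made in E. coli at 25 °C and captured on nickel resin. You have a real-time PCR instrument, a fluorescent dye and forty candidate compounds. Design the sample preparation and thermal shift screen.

Model answer: Every candidate belongs to a class present where the sample is made. A control that receives an input from its own ingredients sits too near the treated sample, concealing the input's effect. Microbiologists encounter this when digested casein, included as food, also provides an unidentified iron carrier and masks the one being studied.

Here a host metabolite might occupy the domain, causing the real effector to be scored negative. This is only a suspicion for regulators. It comes from solute binding proteins, where exhaustive dialysis can turn no response to millimolar ligand into a shift of roughly 10 °C, probably by clearing the site. Ligand excess is therefore no safeguard.

I would dialyse most of the eluate against four fresh volumes of buffer in succession, stirring strongly, and merely desalt the rest. I would screen both at 20–40 µM with 1–2 mM compounds. Hits appearing only after dialysis, with a lowered baseline, would support carryover. I would reject no candidate on the desalted sample alone.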